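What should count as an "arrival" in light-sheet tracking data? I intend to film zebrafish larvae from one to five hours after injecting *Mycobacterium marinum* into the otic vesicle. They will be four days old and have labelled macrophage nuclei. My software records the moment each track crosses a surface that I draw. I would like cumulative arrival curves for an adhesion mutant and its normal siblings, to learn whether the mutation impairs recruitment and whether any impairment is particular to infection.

Let the position of the responding cells define the surface. In four-day larvae given this bacterium, macrophages collect around the vesicle during your filming period. If arrival means crossing its wall, a cell that travels to the ear and stops just outside never registers.

Begin with wild-type movies, both infected and mock-injected, keeping plenty of neighbouring tissue in view. Map where infection produces extra macrophages. If many are beyond the wall, try adding an outer shell that covers this excess. Count the vesicle and shell separately at each time point, then sum them. For cumulative curves, score each track only once.

This combined readout is unvalidated. Settle the shell thickness before comparing genotypes, and check afterwards that other thicknesses give the same conclusion. Judge each genotype against its own mocks, since some cells already live there and others come to the puncture.

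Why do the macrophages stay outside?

The cause is unknown. They enter less readily at four days than at three, but that comparison comes from limited qualitative imaging, without matched counts, so the size of the difference is unknown too. You can locate the outside cells without knowing why they are there. If you need the wall as your boundary, injecting at three days and counting four hours later works.

Should the mutant fall short, check its macrophage numbers and its response to an unrelated attractant, such as leukotriene B4. Passing both only argues against too few cells or a general failure to migrate. Because injury assays can disagree, also cut the tail fins of uninfected mutants and siblings at three days, and count macrophages at the wound four hours afterwards. Claim specificity only among the stimuli tested.

For these movies, keep the imaging volume wide and draw the arrival surface once you have the wild-type map.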